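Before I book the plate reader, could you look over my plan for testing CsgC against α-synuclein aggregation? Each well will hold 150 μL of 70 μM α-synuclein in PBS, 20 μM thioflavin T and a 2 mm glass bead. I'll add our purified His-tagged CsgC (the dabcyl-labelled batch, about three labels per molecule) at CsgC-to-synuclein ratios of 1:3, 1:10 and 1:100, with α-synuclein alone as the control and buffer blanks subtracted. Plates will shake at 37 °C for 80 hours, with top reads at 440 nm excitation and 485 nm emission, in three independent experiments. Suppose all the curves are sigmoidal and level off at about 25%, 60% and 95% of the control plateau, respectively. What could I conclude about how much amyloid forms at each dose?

Plateau height tracks amyloid mass only if fibrils give the same signal in every well. CsgC protein itself has no visible chromophore and is unlikely to sequester much thioflavin T, but dabcyl absorbs strongly at both 440 and 485 nm.

The three doses contain about 23, 7 and 0.7 μM CsgC, hence 70, 21 and 2.1 μM dabcyl. In a standard 96-well plate, 150 μL is roughly 0.45 cm deep. Taking a rough extinction coefficient of 25,000 per molar per centimetre at each wavelength, the summed excitation and emission absorbances, A, are about 1.6, 0.47 and 0.047. For a top read averaged over the depth, the surviving signal is approximately (1 − 10^−A)/(2.3A), giving 27%, 61% and 95%. These nearly match the proposed plateaus with no reduction in amyloid at all. Blank subtraction cannot correct this multiplicative loss, and any labelled CsgC bound to fibrils could add direct quenching.

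The plateaus would therefore not show inhibition. The likeliest reading is that roughly the same amount of amyloid forms at every dose, with dabcyl dimming the signal. CsgC could still delay aggregation, which would appear in the half-times of normalised curves, since constant attenuation leaves those unchanged. Unlabelled CsgC should be used for the run. Adding the labelled batch to finished control fibrils would reveal the artefact as an immediate drop, and pelleting endpoint samples to measure soluble and insoluble α-synuclein would establish conversion independently.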